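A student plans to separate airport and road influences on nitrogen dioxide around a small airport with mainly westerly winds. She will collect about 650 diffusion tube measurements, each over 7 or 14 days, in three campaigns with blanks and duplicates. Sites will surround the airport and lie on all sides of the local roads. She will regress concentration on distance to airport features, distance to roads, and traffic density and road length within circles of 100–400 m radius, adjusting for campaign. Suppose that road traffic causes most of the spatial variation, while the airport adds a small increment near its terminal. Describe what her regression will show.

Her regression should show roads as the main influence, with a smaller contribution near the terminal. Nitrogen dioxide will rise with traffic density and road length within the circles and fall with distance from roads, and these terms will account for most of the explained spatial variation. Distance to the terminal should have a small negative coefficient and add only a little explanatory power. Other airport features should contribute little once the terminal is included.

The road signal will be clear because traffic-related nitrogen dioxide declines over tens to a few hundred metres, which matches the scale of her circles. Tubes exposed for one or two weeks average out hourly changes in traffic and weather. The campaign term absorbs shifts in background between sampling periods, while blanks and duplicates establish contamination and precision.

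One might wonder whether the westerly wind defeats a model based on distance alone, since it carries emissions mainly eastward. That would matter if her sites lay mostly on one side of the sources, because she could then miss a plume or confuse position with source strength. Here they surround the airport and lie on all sides of the roads. Each distance coefficient will therefore average the stronger downwind and weaker upwind gradients. This adds scatter, but it does not reverse the signs or the ranking of the sources. The same spread of sites provides busy roads both near and far from the terminal, which lets the model separate the two influences.

About 650 measurements give her a reasonable chance of resolving the terminal increment, although its statistical significance will depend on how small it is. The overall picture will be a concentration pattern dominated by road traffic, with a modest local rise around the terminal.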